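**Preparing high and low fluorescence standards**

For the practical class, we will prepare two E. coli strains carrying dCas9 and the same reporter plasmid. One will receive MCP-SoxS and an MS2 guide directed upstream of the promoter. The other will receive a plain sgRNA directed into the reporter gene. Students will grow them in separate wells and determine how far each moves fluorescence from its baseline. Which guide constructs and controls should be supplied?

A hasty review would reject this pair for having different scaffolds, and would demand cloning that the class does not need.

1. **Establish which guides share a cell.** In E. coli reporters, a plain sgRNA strongly reduces activation by an MS2 guide using the same dCas9, even without a target. Here each strain contains only one guide, so that interference cannot occur.
2. **Keep both constructs.** The plain sgRNA is the normal tool for repression, and a scaffolded replacement might not repress as strongly.
3. **Supply a baseline for each strain.** Use a non-targeting guide of the corresponding type, so that the comparison isolates the effect of targeting.
4. **Calculate the changes separately.** Subtract background, normalise to cell density and divide by the appropriate baseline.
5. **Reconsider only if the guides are later combined in one cell.** Then match their MS2 scaffolds and, because outcomes differ between labs, check activation with the repressor induced and uninduced, with and without its site.

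For this class, supply the two strains as designed, along with their baselines.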